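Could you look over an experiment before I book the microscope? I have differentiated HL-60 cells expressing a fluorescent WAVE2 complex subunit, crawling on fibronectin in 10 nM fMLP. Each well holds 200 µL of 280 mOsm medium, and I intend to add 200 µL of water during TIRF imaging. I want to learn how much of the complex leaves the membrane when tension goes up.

Your addition gives 140 mOsm, which these cells can absorb with no detectable tension increase, so the complex might misleadingly appear unresponsive. Expect higher tension and collapsed polarity nearer 70 mOsm.

First try 200, 400 and 600 µL of water in separate wells, maintaining 10 nM fMLP. Pull tethers by atomic force microscopy from the same cells beforehand and five minutes afterward. Do your imaging with the smallest addition that consistently raises tether force. Support for these doses is thin and labs disagree, so let your own pilot decide.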